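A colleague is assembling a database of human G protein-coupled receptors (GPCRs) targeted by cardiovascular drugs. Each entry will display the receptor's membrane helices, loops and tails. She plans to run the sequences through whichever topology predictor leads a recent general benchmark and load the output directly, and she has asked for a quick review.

Benchmark rank is a weak basis for this choice. In at least one pipeline and sequence set, some well-rated predictors miscount the helices of about half of human GPCRs. Labs get different results, sometimes with rankings reversed, so she needs her own check before trusting any single tool. That means running three or four through her pipeline on about 50 well-characterized receptors, and requiring roughly 90% correct counts with no weak subfamily. For this release, she should load Swiss-Prot's curated topologies and fill gaps with CCTOP, a consensus constrained by experimental evidence.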